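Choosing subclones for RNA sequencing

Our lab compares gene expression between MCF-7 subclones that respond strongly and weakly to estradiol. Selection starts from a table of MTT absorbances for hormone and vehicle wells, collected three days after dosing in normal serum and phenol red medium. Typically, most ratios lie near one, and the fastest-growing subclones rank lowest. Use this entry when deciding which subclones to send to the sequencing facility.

1. Treat rankings from unchanged medium as provisional. Accumulated secretions can hide an estradiol response without background estrogen being saturating, so sequencing might compare differences in medium conditioning instead of hormone sensitivity.
2. Reseed every subclone near 10,000 cells/mL to limit that buildup, and let them settle overnight.
3. Completely exchange the medium for a fresh, warm preparation of 1 nM estradiol or matched solvent, then do so again every 24 hours. Refill immediately to avoid drying. Removal matters most, and re-dosing, higher concentrations and added volume cannot stand in for it.
4. Score each subclone as (treated − blank)/(vehicle − blank), using its own identically handled vehicle, because baseline growth shifts with feeding. Check for cell loss.
5. Compare against unchanged wells at two densities and two time points. The evidence is from a single laboratory, and gains vary by subclone, so no common correction factor can rescue the old table.
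6. Select for sequencing only after cell counts confirm the ranking in subconfluent cultures, since absorbance can change without cell number changing.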